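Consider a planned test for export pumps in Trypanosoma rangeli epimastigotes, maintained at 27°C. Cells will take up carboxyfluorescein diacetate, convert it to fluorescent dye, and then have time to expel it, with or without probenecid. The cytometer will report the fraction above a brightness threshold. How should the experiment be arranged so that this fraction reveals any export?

A cell counts only if its remaining dye exceeds the threshold, so:

Shift = treated fraction above threshold − control fraction above threshold.

Export can therefore exist with almost no shift. That happens in Y strain T. cruzi epimastigotes at 27°C, whereas 37°C enlarges probenecid's shift roughly three- to eightfold.

For T. rangeli, where that gain is unconfirmed, begin at 37°C with a 27°C comparison. Load 5 µM dye for 30 minutes, allow 30 minutes of efflux, keep 7.5 mM probenecid in treated tubes throughout, and subtract each temperature's own control.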